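At some stretches of mouse DNA, the protein MPP8 can accumulate just as HUSH, the silencing complex it is used to trace, disappears. MPP8 has other partners and can bind without HUSH. Only measuring a defining subunit, TASOR, shows which way the complex has gone.

Calcein staining can likewise suggest that a fish's jaw is gaining mineral when dye-absorbing caps on its skin are merely growing back. The chemistry is unrelated, but in each case a signal assumed to have one source has two, and a rise in the second is read as a rise in the first.

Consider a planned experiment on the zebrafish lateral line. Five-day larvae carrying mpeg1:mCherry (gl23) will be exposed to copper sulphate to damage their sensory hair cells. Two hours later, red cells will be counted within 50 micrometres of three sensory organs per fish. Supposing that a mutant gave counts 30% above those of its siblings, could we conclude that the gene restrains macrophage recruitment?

The inference depends on a lone marker staying exclusive in a different kind of injury. Where exclusivity fails, an increase cannot be assigned to either source. The red reporter is in the position of MPP8 or calcein, and neutrophils are the candidate second source. A mutant that attracted extra neutrophils might thus be misdescribed as attracting extra macrophages.

At six-hour tail wounds, gl23 labels a neutrophil subset amounting to about one in seven labelled cells when paired with mpx:GFP (i114). The overlap varies with injury, so after copper it must be measured. Breed both reporters into mutants and siblings, collect two-channel stacks, and determine the double-positive fraction in each genotype. Count cells filled uniformly with both colours as neutrophils, and claim a macrophage effect only if the excess persists among red-only cells.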